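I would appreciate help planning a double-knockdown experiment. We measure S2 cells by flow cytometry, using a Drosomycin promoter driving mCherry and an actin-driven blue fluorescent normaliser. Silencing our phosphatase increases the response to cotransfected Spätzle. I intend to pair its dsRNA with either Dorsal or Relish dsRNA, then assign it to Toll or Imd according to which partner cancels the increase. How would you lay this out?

Sorting pathways by transcription factor is conventional, but both your partners will probably cancel the increase. Spätzle-induced Drosomycin activity in S2 cells requires Relish alongside Dorsal, without needing the upstream Imd components tested. Relish therefore cannot serve as your Toll-negative control.

Pair the phosphatase with MyD88 or Imd instead. Suppression by MyD88 alone indicates Toll dependence, although the phosphatase could still act downstream by restraining that adaptor's signal.

Because labs have obtained mixed results, first check single knockdowns of MyD88, Dorsal, Relish, Dif, PGRP-LC, Imd, Tab2 and Kenny. Only the first three should remove most induction. Introduce dsRNAs and constructs together, and collect cells around 48 hours later. Taking R as red over blue fluorescence, calculate 100 × R(knockdown) / R(induced GFP dsRNA control), with uninduced cells marking complete loss.

Make sure your Imd-side dsRNAs block an Attacin A reporter after four hours with heat-killed E. coli. Finally, examine several targets in flies with and without infection, bearing in mind that Dif dominates adult Toll responses.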